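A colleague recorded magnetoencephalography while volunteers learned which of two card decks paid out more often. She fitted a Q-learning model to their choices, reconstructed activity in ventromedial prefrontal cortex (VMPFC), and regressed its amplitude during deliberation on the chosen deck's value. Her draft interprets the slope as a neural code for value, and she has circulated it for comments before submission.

Chosen value and confidence climb together as a learner discovers the better deck, and both are associated with VMPFC activity. The draft measures only one, so its slope could reflect either. Millisecond timing does not settle the matter, as both can be present during deliberation. Nor is response time an adequate stand-in for confidence.

I recommend new recordings in which every choice is followed, ahead of the payout, by a 50–100% judgement that the better deck was picked. Convert these judgements and the chosen values to z-scores within participant and run. Fit source amplitude with both in a single linear model, leaving them unorthogonalised and fixing the region and time window beforehand. Test each weight against zero, then test their paired difference, which the common scale makes meaningful. Compare several learning models first so that value gets a fair contest.

Only a surviving value weight would support coding beyond confidence. Asking for judgements may itself alter what VMPFC computes, so the existing recordings should be described as showing a correlate of value with confidence unmeasured.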